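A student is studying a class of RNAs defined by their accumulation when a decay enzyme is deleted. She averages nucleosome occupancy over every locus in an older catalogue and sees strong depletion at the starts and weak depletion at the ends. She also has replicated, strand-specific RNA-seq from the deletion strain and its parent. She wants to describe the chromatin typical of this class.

**Question 1. Why can she not yet call weak 3′ depletion typical?**

A weak average could reflect slight depletion everywhere or strong depletion at a few loci. Stable transcripts often have depleted ends, so a misclassified minority could supply the entire dip.

**Question 2. How should she find out?**

She should retest each entry for accumulation. After normalising to ten million mapped reads and averaging replicates, she computes (deletion + 1)/(parent + 1) per nucleotide and confirms entries with a sustained doubling or more. She then profiles the complete, confirmed and unconfirmed sets separately in unscaled 500 bp windows around both ends, with coding and stable noncoding transcripts as references. Her description should rest on the confirmed set and hold at nearby thresholds.

**Question 3. Suppose only unconfirmed entries show the dip. What follows?**

She should report no well-defined 3′ depleted region for the class, remembering that imprecise ends can blur one. She cannot declare the unconfirmed RNAs stable. Poorly covered entries are undecided, and well-covered nonresponders may be degraded by another enzyme.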